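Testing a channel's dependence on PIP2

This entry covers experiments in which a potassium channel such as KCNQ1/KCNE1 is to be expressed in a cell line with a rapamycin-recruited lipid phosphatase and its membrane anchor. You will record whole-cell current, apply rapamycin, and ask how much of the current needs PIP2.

Establish first whether current is missing before recruitment. In HEK293 and CHO cells, Pseudojanin plus anchor almost abolishes KCNQ1/KCNE1 current without rapamycin, and an after/before ratio cannot show that loss. Results differ between labs and channels, and the effect is not established for other recruitable enzymes, so test your combination.

1. Prepare channel-expressing cells with active enzyme plus anchor, dead enzyme plus anchor, and neither. Match DNA dose and expression time for active and dead, so that differences reflect catalysis.
2. Choose cells by fluorescence and keep those with little current. Demanding a healthy current removes the most affected cells.
3. Record without rapamycin at a fixed time after break-in, such as two minutes, so that dialysis time is equal.
4. Divide end-of-pulse and tail currents by capacitance to allow for cell size, then compare groups. This comparison is what exposes a prior loss.
5. If active and dead densities match, add rapamycin and compare ratios with time-matched dead controls. If active is lower, report the deficit and apply the ratios only to the surviving current.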